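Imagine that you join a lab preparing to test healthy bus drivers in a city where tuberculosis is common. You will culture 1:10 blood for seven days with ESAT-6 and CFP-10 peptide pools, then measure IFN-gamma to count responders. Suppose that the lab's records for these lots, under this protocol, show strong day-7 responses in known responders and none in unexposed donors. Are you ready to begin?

Yes, you are. You may remember that in week-long diluted blood these pools often give little or no IFN-gamma, which is why we normally choose recombinant protein. But that outcome differs from one lab to another, so you check it using people whose status you know. Now look at those records. They are exactly that check, with your lots, your dilution and your harvest day. The peptides stimulate the right people and leave the unexposed negative. Keep the pools, run your routine controls, and start testing the drivers.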